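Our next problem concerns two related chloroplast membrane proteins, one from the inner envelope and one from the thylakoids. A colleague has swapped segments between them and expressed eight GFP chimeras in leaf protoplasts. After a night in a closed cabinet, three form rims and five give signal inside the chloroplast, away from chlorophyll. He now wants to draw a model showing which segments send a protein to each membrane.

A quick model would say that five chimeras have lost their thylakoid signal, and it could be wrong about all five. Without light, even an intact thylakoid protein can be imported and get no further than the stroma.

Keep his data, though. Darkness usefully narrows the question to whether the envelope retains a protein or releases it.

For the second arrow in the model, retest those five alongside both parents. Use donors whose day coincides with the incubation, split the washed cells in W5, and give them 12 hours at 22 °C under growth lights or in darkness. Include an inner envelope marker and a soluble stromal control. Then correlate GFP with chlorophyll and the envelope marker in around 16 cells each.

Which chimeras move onto chlorophyll in light while the control stays put? Those support delivery. Any that remain stromal while the thylakoid parent moves support release alone. And watch that parent closely, because we know this light requirement from just one protein and its truncations.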